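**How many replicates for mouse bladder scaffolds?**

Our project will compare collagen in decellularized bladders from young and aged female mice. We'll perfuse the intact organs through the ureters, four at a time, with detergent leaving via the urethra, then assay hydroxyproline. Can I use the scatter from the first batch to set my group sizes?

**Best answer**

That scatter will come from little elastic sacs being force-fed through to a tight exit. Anything plumbed that way is liable to balloon, probably damaging its wall and trapping debris that should wash away.

Rat bladders emptying by the urethra lose about half their collagen and retain extra DNA. I can only suspect the same in mice, but if your age groups distend differently, you could mistake unequal processing damage for ageing. More replicates wouldn't remove that bias.

In rats, the fix is to cut off the apex so nothing builds up. Pilot that against urethral outflow at both ages, choosing a flow at which the opened bladders stay limp. Compare collagen, DNA and wall thickness with native tissue. If opening preserves matrix and clears DNA better, adopt it throughout, and calculate group sizes from the opened bladders' variance.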